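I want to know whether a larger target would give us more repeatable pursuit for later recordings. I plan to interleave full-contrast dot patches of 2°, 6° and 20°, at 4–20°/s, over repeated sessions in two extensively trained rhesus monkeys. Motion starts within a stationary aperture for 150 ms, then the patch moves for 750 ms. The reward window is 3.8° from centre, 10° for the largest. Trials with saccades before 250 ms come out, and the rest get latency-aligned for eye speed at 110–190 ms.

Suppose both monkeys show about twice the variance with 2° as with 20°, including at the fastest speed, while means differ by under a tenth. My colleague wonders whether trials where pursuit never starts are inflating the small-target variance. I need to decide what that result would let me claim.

I'll start with how many failures it would take. A fraction p of zero-speed trials adds roughly p times the squared mean to the variance. If ordinary scatter is roughly 15–20% of the mean, 2–4% failures would double the variance while barely moving the mean. Similar means alone therefore don't answer my colleague.

Could that many reach the analysis? At 4°/s the patch travels only 3°, so a stationary eye could stay inside the 3.8° window. At 20°/s it travels 15° and leaves that eye outside the window after about 190 ms of translation, so a trial without tracking cannot be completed. A late saccade could rescue one, but a flat initial trace offers no normal onset for latency alignment. Extensively trained monkeys should also very rarely ignore full-contrast motion. Persistence at the fastest speed in both animals makes this explanation unlikely, and the aligned traces will readily show any cluster near zero.

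I also wonder about the unequal reward windows. However, given a visual delay of roughly 80–100 ms, my measurement mainly reflects motion inside the stationary aperture, before position error matters. The looser window should, if anything, permit sloppier tracking of the large patch.

I could claim that the 20° patch gives more repeatable pursuit initiation in these monkeys, with half the variance, or about 30% lower standard deviation, at similar mean speed. That applies to latency-aligned, saccade-free trials, without establishing anything about latency variability or sustained tracking. I'd use the larger patch for the recordings.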